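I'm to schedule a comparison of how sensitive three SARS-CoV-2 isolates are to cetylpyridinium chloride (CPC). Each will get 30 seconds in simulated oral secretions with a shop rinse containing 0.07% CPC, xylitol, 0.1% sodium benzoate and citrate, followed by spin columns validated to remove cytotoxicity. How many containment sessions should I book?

The obvious worry is surfactant killing the indicator cells, but the columns cover that. What bothers me is that every tube shares a background that I never vary. When a bystander outnumbers the reactant, even its weak effects can govern the outcome. In neurons given gluconate instead of chloride, vesicles seem unable to finish acidifying, yet they finish once the buffer is diluted, probably because it was absorbing their limited proton supply.

My bystander is benzoate, about 7 mM against 2 mM CPC. It weakens CPC, probably by encouraging micelles, so all three isolates could look tolerant, however many sessions I run.

A finished rinse can badly understate its active, so I'll book one pilot first. It will compare the rinse, 0.07% CPC alone, CPC plus 0.1% benzoate, and vehicle, at matched pH, soil load and time. If the CPC arms hit the detection limit, I'll shorten exposure or dilute. Then I'll book the isolate comparison using CPC alone, sizing it from that arm's scatter.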